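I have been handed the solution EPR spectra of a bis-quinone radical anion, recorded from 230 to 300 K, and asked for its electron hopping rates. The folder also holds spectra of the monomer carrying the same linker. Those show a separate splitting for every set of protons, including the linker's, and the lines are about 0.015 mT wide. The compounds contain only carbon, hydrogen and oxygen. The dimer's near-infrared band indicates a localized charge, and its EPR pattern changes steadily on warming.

I will put the monomer's measured couplings straight into a two-site exchange simulation, fix the width at the monomer's value for each temperature, and fit only the rate, k. Each proton will couple only while the electron occupies its half.

Is it safe to borrow that width? It would be unsafe if the lines were envelopes of unresolved proton splittings. Hopping averages such splittings and narrows their contribution by up to √2, so holding them fixed would make my simulations too broad. I would then need ENDOR to measure them, followed by a fresh fit of the residual width.

Here, however, every proton set already has its own visible splitting, and there are no other abundant magnetic nuclei. All the significant couplings will be exchanged explicitly, so ENDOR would add nothing that I need.

I will go ahead with the ordinary fit. For uncertainties, I will take the rates that raise the root-mean-square deviation by 5%, and I will leave out any cold spectra broadened by slow tumbling.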